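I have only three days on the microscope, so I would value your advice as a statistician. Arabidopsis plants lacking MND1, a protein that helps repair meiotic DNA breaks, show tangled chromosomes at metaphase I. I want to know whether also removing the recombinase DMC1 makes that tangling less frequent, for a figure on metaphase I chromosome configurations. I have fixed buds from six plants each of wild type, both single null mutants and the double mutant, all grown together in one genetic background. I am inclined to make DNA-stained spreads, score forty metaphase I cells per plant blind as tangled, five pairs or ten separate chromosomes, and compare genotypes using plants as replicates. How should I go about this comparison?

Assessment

The comparison that answers your question is the double mutant against the mnd1 single mutant, with the proportion of tangled cells per plant as the outcome. Wild type should show five pairs and dmc1 ten separate chromosomes, so those two anchor your scoring. Cells from one plant may resemble each other, but using plants as replicates already prevents that from exaggerating your evidence.

Six plants could still be too few, so consider the precision. With forty cells, a plant's proportion has a sampling error of at most eight percentage points. If true variation between plants added a standard deviation of ten points, the combined figure would be about thirteen, giving a standard error near seven for the difference between genotypes. You would have good power for a drop of about twenty-five points, and a shift from mostly tangled to mostly separate would be unmistakable.

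Fixed buds also capture a moving process, and cells that linger at metaphase I are sampled more often. That could matter if you were estimating the fraction of all meioses that go wrong, but your figure concerns the configurations present at that stage, which is what you sample. Likewise, ten separate chromosomes would not prove that every break had been repaired, since fragments can emerge at anaphase. Your question about tangling does not depend on that claim.

Spreading can make separate chromosomes overlap and look tangled. However, blind scoring keeps your expectations out of those calls, and the dmc1 plants show how often it happens. Modest overlap would tend to shrink a real reduction rather than invent one. The workload of 960 cells, or 320 a day, is full but plausible.

I am confident that the design suits your question, so go ahead as planned. Plot each plant's proportions by genotype, compare the six double mutant tangling values with the six mnd1 values using Welch's t-test, and report the difference in percentage points with its 95% confidence interval.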